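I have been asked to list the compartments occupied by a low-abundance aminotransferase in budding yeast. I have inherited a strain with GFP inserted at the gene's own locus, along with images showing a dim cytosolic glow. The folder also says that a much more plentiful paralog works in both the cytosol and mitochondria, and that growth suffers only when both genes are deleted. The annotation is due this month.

If I write "cytosol only" today, I could omit a mitochondrial pool. A plentiful paralog may keep such a pool undetectable, and longer exposures need not help. My essential comparison is therefore the same tagged allele with and without a confirmed paralog deletion, imaged identically against a mitochondrial marker. I will also express the fusion strongly in wild type. If both changes reveal mitochondria, I have support for targeting, though overexpression alone could mislead me. The precedent is thin and comes from plants, so I will check wild-type mitochondrial proteomics and annotate each location with its conditions.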